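Dear colleague,

A short block of genes survives in E. coli K-12 from a surface-sugar pathway that no longer works. When people use the strain to put foreign sugars on a protein, that block can leave most of the protein unmodified, though nobody is sure how. A forgotten piece of the host thus makes a sound construct look bad.

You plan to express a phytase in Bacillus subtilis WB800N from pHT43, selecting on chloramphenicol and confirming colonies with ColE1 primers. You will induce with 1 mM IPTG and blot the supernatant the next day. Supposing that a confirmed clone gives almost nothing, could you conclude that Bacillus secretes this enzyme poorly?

You would likewise be charging a failure to your construct when the host's past could explain it. Your leftover is old vector DNA, which can capture your marker alone, or your cassette at lower dosage. You might abandon a usable enzyme.

WB800N has a pBR322-derived plasmid integrated at ispA, including bla, ColE1, much of tetA and interrupted cat. Your primers should amplify from untransformed cells, and recombination can give resistant clones lacking free plasmid. Low yield wouldn't prove that this had happened, so look directly. Miniprep the clone and the plain host after lysozyme treatment, and compare uncut and digested DNA with your original vector. Investigate secretion only if the clone alone shows free plasmid and every fragment. Otherwise, pick another clone or move to the markerless host KO7.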